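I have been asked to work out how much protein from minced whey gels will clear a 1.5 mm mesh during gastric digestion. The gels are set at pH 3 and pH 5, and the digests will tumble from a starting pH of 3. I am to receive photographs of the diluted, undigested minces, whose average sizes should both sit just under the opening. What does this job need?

I can't treat matching averages as matching passage. The pH 5 mince will all go through, but I should expect about a fifth of the pH 3 gel's nitrogen to stay behind at 30 to 90 minutes, possibly through clumping. So I'll sieve duplicate digests, early times included, giving each the same small water rinse. I'll subtract the enzyme-and-fluids blank from filtrate nitrogen and express the remainder as a percentage of fresh mince nitrogen. Then I'll check the photographs against that. Where they conflict, I'll report the sieve figure and how I ran the digestion.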